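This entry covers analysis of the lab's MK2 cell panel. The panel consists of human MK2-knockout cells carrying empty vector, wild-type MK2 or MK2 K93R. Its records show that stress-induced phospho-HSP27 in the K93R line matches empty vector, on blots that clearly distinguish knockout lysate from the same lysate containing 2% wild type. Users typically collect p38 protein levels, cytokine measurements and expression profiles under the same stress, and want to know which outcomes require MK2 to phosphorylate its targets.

Data like these arise when a knockout removes both an enzyme's catalysis and its binding surfaces, and a mutant is put back to supply only the binding surfaces. Rescue is then read as kinase independence.

That reading misleads when the mutant retains activity. The LKB1 lysine mutant K78I reportedly keeps around 10%, and it can restore transcription and anti-PD-1 sensitivity without slowing tumors. LKB1 work therefore needs an inactive allele such as D194A. Our mutant also alters the ATP-binding lysine, but a sensitive assay has already shown it to be inactive in these cells. Use the standard analysis.

1. Run all three lines together under the usual stress. Empty vector and wild type define the two ends of the scale, and both can shift from day to day.

2. Blot for total MK2. The two constructs should be expressed at similar levels, because unequal amounts can mimic a functional difference.

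3. Select outcomes that wild type clearly changes, and use log values for gene expression. A small difference between the controls makes the next calculation unstable.

4. Compute (K93R − empty vector)/(wild type − empty vector) for each outcome across independent replicates. Keep the outcomes separate, since one protein can act catalytically in one process and structurally in another.

5. Treat values near one as support for kinase independence and values near zero as evidence that catalysis is needed. Describe intermediate values as partial rescue, because the fraction measures the phenotype and cannot be converted into enzyme activity.

6. Where rescue fails, confirm normal localization and p38 binding. Structural damage could remove a scaffolding function along with catalysis.

7. Cite the panel's phospho-HSP27 record in the write-up. It shows readers why K93R serves as the inactive control without a further allele.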